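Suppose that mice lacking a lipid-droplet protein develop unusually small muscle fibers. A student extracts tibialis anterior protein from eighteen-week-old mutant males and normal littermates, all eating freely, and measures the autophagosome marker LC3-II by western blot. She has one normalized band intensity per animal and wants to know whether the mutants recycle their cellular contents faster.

LC3-II changes at the rate of formation minus clearance, so a steady level reveals neither rate. Restrict clearance, and material that would have disappeared accumulates. Hence, for each genotype, flux ≈ mean blocked LC3-II − mean vehicle LC3-II.

Intraperitoneal colchicine supplies the block, at 0.4 mg/kg at 0 and 24 hours, with harvest at 48. The subtraction is informative only if accumulation is detectable. Fed mice usually satisfy that condition, though not in every laboratory, so verify it in fed wild types first. Failing that, or to study induced flux, stimulate formation in additional groups by approved, monitored fasting during treatment. The dose stays fixed because 0.6 mg/kg can be lethal.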